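Dear student,

A culture-adapted bird reovirus can give mostly viral sequencing reads after a cleanup that leaves field isolates swamped by chicken material. Possibly it just grows to higher titer. Anyone budgeting reads from that control expects far too much, because a benchmark passes its own advantages into the forecast. Now consider your plan.

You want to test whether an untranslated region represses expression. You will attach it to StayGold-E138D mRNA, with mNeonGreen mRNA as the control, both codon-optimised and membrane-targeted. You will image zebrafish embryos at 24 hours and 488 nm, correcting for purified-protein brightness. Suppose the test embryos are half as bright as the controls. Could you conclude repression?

Your correction also comes from a favourable benchmark, and will credit the real specimen with its performance. Purified protein is your adapted strain, and embryos are your field isolates, although no shared mechanism is implied. You would expect too much light and blame the deficit on your sequence.

You could not conclude repression. In these embryos E138D is already about half as bright as mNeonGreen, for unknown reasons. What it offers is photostability.

Make the control E138D too, with the same tag and your standard untranslated region. Co-inject equally tagged mScarlet3, about 40 pg of each mRNA, and compare background-subtracted green/red ratios in about 20 embryos per construct. Image both at the same power, starting at twice your mNeonGreen setting and refining it from the control's ratio relative to mNeonGreen's.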